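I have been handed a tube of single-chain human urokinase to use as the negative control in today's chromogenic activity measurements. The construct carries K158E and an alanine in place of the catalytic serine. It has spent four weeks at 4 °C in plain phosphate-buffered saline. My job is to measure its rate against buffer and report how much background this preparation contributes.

Does the age of this tube matter? It would for ordinary K158E, which urokinase apparently cleaves after residue 158 during refrigeration, producing activity that looks intrinsic. That protein needs storage in 10 mM benzamidine and size exclusion just before assay.

This construct, however, lacks its catalytic serine. Even a cleaved molecule would be inactive, so self-activation cannot occur, and the inhibitor and column are unnecessary. I will dilute straight from the tube, run it beside the buffer blank and two-chain standard, and report any blank-corrected rate as background from the preparation.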